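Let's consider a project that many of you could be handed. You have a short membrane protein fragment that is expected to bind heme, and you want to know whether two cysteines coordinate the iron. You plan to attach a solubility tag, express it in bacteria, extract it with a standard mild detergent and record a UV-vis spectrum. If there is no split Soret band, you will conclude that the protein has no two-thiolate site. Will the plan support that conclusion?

The detail that catches a heme chemist's eye is that the protein will be seen under just one detergent condition. That isn't enough to rule the site out.

Take human transferrin receptor residues 1–100, fused to maltose-binding protein. Purified in Triton X-100, it has bands near 370 and 450 nm, the mark of two thiolates. Purified in dodecyl maltoside, or DDM, at twice the percentage, it has one band near 385 nm and a shoulder. Most of the heme has probably lost one cysteine ligand. Its cysteine mutants in Triton peak there too, so you can see how you would be misled. Other fragments, including ones from CD74 and TNFα, keep their split bands either way. For your protein, then, this is a risk to check, and here is how.

First, prepare one batch of membranes and divide it, so that the starting material is identical. Solubilize one half in 1% Triton and use 0.1% from then on. Alongside it, solubilize the other in 2% DDM and use 0.2% from then on. Your Triton should be fresh and stored in the dark at 4 °C, because peroxides alter heme spectra.

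Second, keep imidazole out of the samples. It displaces cysteine ligands and can wipe out the split in both halves.

Third, record each spectrum against its own buffer and compare the shapes. If they agree, carry on with whichever recipe suits you.

Fourth, if they disagree, do it again, adding a portion in 1% DDM followed by 0.1%. A difference from Triton at both DDM levels points to the type of detergent. A difference only at the higher level points to concentration. One that doesn't come back points to the preparation. Remember that none of these tells you the ligands in a native membrane.

Finally, if just one recipe reproducibly gives the split band, adopt all of it, concentrations included. Purify your wild type and cysteine mutants together that way, and put both wild-type spectra in your report.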